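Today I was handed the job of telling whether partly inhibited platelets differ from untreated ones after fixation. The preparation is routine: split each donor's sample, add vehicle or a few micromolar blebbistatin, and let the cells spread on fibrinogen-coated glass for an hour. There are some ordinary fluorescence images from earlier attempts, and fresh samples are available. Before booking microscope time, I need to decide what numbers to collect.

I should use super-resolution to quantify packing inside the bundles and adhesions. Outlines are tempting, but a platelet pulling with half its usual force can still look normal. Alignment and circularity only give way at much higher doses, and adhesion length hardly responds to mild inhibition at any resolution.

For actin, I need phalloidin STED images with roughly 20 nm pixels. Across each bundle I will take a perpendicular profile, remove background, integrate, and divide by the width, always defined as full width at half maximum. Looser bundles should give less intensity per width. A myosin IIA co-stain, segmented at a constant threshold, gives me each cell's median cluster intensity, which should also drop.

Vinculin needs its own coverslips, labelled with Alexa Fluor 647 for STORM. I will cluster localisations within adhesions by DBSCAN, trying a 17 nm radius and 15 minimum points first. Once those suit the precision and background of my controls, I will lock them, then check that neighbouring values agree. My outputs are clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. I expect the clusters to swell and thin out, though I cannot read those counts as molecules.

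What could fool me? Uneven labelling could, so each donor's conditions get stained and imaged together, with matching settings and blinking correction. I will select regions blind in 20 to 50 cells per condition, average within cells, and compare donor summaries in pairs.

Adhesion length, alignment and spread area stay in as controls. If I see irregular edges, disordered fibres and more nodules, the inhibition is probably no longer mild.

These expectations rest on little evidence, so a pilot comes first to gauge effect size and donor variation. I also want micropost measurements, because packing is only a proxy for force. Other substrates or inherited defects would need their own validation.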